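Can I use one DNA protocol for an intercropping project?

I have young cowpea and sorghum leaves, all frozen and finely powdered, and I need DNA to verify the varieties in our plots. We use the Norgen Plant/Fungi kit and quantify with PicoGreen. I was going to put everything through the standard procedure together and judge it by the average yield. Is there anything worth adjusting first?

A column yield reflects both how much DNA leaves the cells and how much then binds to the silica. Your kit's 65°C CTAB lysis may hurt binding by dissolving extra polysaccharides. Whatever the true cause, young eudicot crop leaves often give roughly 1.5 times the DNA, with higher A260/A230, when left unheated. A grass may instead lose about a quarter.

I would therefore start cowpea at about 25°C for ten minutes, with a couple of inversions, and keep sorghum at 65°C. Do not lyse in the cold, because CTAB can come out of solution.

The evidence covers few species, so check yours. For each crop, halve about ten powders by weight and vary only the lysis temperature. Take the natural log of each unheated-to-heated yield ratio, average the logs, and exponentiate. A result above one favors room temperature. Apply a Wilcoxon signed-rank test to the logs, remembering that five pairs can never reach two-sided significance at 0.05. Analyze the crops separately, since your overall average could conceal opposite responses.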